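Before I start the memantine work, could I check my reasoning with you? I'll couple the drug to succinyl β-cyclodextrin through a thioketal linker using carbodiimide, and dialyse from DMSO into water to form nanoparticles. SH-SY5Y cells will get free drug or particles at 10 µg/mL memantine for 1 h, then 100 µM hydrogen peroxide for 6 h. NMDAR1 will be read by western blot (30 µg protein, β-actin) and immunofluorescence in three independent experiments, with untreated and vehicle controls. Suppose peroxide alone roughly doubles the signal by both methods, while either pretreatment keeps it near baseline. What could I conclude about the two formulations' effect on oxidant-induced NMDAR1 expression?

Memantine at 10 µg/mL is about 56 µM, against roughly 1 µM for NMDA receptor block. Toxicity deserves consideration, but this concentration is generally tolerated by SH-SY5Y cells over seven hours, and the accompanying cyclodextrin should be well below the millimolar levels that strip membrane cholesterol. Moreover, loading equal protein and checking actin largely cancels cell loss. Dying cells could explain the result only if the remainder lost half their NMDAR1 relative to actin, with damage severe enough to be evident under the microscope. That is unlikely.

The particles might instead consume the oxidant. One linker per drug gives roughly 56 µM thioketal against 100 µM peroxide, so the amounts are comparable, but the rates are not. Taking a rough sulfide oxidation constant of 0.01 per molar per second, only a few percent would react in six hours, whereas cells typically clear much of a peroxide dose within an hour or two. Direct scavenging in the medium should therefore be minor.

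That slow chemistry does limit claims about release. Carbodiimide coupling ties up memantine's amine as an amide, and cutting the thioketal would ordinarily leave a linker fragment attached. Yet just 2% present as free drug, including any carried through dialysis, would supply about 1 µM. With both treatments already returning the signal to baseline, very different active doses could look identical.

The supported conclusion is that both pretreatments largely prevent the peroxide-induced rise in NMDAR1 protein at this dose and time, with cell death an unlikely explanation. The result does not show equal potency, a nanoparticle advantage or oxidant-triggered memantine release. Those claims would need a dose series extending below 1 µM, drug-free linker-bearing particles, and LC-MS identification of what is released.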